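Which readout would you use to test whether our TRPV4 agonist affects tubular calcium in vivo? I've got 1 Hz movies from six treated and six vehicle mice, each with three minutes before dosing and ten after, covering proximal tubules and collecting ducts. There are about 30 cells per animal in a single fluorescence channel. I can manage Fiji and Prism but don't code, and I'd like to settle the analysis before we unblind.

I'd use the change in mean ΔF/F0 from baseline to the ten minutes after dosing, with one value per mouse for each segment. It captures both sustained rises and extra transients without needing a peak threshold. Make collecting ducts the primary outcome, since they express TRPV4 strongly, and proximal tubules secondary.

In Fiji, register each movie with StackReg or similar, then draw cell ROIs on an average of the baseline frames so that you aren't selecting responders. Export mean intensities with Multi Measure in the ROI Manager. Duct cells can oscillate spontaneously, sometimes to about three times resting fluorescence, so a peak after dosing needn't be a response. Subtract the detector background, take each cell's baseline level between peaks as F0, and calculate (F − F0)/F0 in a spreadsheet or with Prism's Remove Baseline analysis. Subtract the mean before dosing from the mean after, then average across cells within each mouse and segment.

Compare the six treated with the six vehicle values using Welch's t test, and report the difference with its 95% confidence interval. Your n is six per group, because cells from one mouse aren't independent. Show every mouse as a dot beside the group time courses. Vehicle accounts for spontaneous activity, ordinary bleaching and the injection itself, but don't compare response sizes between segments, because proximal autofluorescence inflates F0.

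If you already expect a brief response, choose a shorter window now, such as the first three minutes, since ten would dilute it. The fraction of active cells is a possible secondary readout, but is unreliable with an AM dye because unloaded duct cells look unresponsive. A reasonable definition is three baseline standard deviations above F0 for at least five consecutive frames, measuring that noise between peaks and comparing equal windows before and after dosing. Change in event frequency is better if the cells oscillate, though 1 Hz only resolves events lasting several seconds. I'd avoid maximum amplitude, which rewards noise and spontaneous peaks.

Your main risk is movement, because systemic TRPV4 agonists can drop blood pressure and shift the kidney, which a single channel can mistake for calcium. While still blind, check that outlines hold steady and exclude cells that leave focus. Track lumen width too, since altered urine flow could change duct calcium indirectly. Then date a page listing your window, exclusions and test before opening the code.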